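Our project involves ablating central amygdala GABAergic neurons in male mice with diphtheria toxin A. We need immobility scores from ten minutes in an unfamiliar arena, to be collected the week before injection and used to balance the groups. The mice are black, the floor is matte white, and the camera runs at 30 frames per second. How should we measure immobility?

Poor contrast is the usual tracking worry, but black mice on white will stand out well.

Stillness in a project that destroys inhibitory cells raises another question. Lasting loss of inhibition can leave a circuit liable to seize. This ablation can produce epilepsy within one to two months, probably by that route, so later immobility may be ictal or postictal and needs video-EEG during testing.

Your scores, however, come from intact mice, and a future lesion cannot affect them. Ordinary video scoring is right for this session. Set a motion threshold and a minimum bout length, such as two seconds, and verify them against a few hand-scored clips. Then rank the mice and randomize within matched pairs.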